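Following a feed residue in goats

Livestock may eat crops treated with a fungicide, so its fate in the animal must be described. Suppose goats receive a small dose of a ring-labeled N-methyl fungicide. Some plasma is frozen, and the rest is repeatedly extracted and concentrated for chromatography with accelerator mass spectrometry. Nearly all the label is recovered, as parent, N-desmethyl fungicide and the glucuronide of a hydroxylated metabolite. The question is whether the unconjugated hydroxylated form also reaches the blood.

These data cannot yet answer the question. A hydroxylated N-methyl group may shed formaldehyde during concentration, leaving the N-desmethyl compound with its ring label intact. One peak shrinks, possibly to nothing, another grows equally, and recovery stays high. LC-MS of that extract would inherit the error. The glucuronide is a reason to look further, although it does not prove that its precursor circulates.

The deciding measurement uses the frozen plasma. Give aliquots from across the sampling period a single cold protein precipitation, omit drying, and analyze them at once by high-resolution LC-MS beside the concentrated extract. Look for all candidates, particularly those 15.995 Da above and 14.016 Da below parent, and verify their retention times and fragments. Then compare metabolite-to-parent signal ratios.

A hydroxylated peak that vanishes with full processing indicates a preparation artifact. Report that metabolite as present, and note that the N-desmethyl figure may include it. Its concentration requires a calibrated assay with stability controls. Experience with such losses is too limited to predict their size, so make the comparison for each compound.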